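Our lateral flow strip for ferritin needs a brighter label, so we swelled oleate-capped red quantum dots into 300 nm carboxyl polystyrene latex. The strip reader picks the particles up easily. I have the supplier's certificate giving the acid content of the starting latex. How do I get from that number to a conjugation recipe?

Start from a measurement on your loaded latex. The dots settle on its surface and may leave roughly a third of the original couplable sites, although the fraction is uncertain and a fresh titration could even rise. Saturate EDC/sulfo-NHS-activated loaded and plain latex with the cleavable reporter N-APPA, wash, and cleave with 4 mM TCEP for 45 minutes. Spin out every particle and read the pooled supernatants at 343 nm. With a 1 cm path, nmol/mg equals 125 × blank-corrected absorbance × mL ÷ mg of latex. Treat that as a ceiling and optimize antibody input separately.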